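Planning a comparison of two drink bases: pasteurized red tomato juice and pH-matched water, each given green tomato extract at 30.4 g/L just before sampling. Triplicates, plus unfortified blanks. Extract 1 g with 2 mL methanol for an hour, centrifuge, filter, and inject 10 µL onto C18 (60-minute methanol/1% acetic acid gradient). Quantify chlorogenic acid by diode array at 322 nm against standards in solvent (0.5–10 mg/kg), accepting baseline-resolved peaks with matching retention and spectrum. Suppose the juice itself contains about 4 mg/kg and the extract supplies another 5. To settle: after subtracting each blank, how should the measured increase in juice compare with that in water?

A diode array measures the light absorbed by whatever is passing through the flow cell. Once the column has separated chlorogenic acid from the rest of the sample, it reaches the detector in the same mobile phase whether it began in juice, water or a standard, so its peak area per unit mass is the same.

Could other juice components bias a calibration made in solvent? They would have to elute with chlorogenic acid and absorb at 322 nm, since there is no ionization step to suppress as there is in mass spectrometry. Sugars and simple organic acids elute early and barely absorb there, while the resolution and spectral criteria guard against other phenolics. Any small hidden contribution from the juice would also be in its blank and subtract out. Solvent standards are adequate here.

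Extraction dilutes each sample roughly threefold, putting the juice blank near 1.3 mg/kg, fortified juice near 3 and fortified water near 1.7, all within the calibration range. Chlorogenic acid dissolves readily in the resulting aqueous methanol, and fortifying just before sampling leaves little time for loss, especially with the juice's oxidases largely inactivated by pasteurization.

After correcting for dilution, juice should rise from about 4 to 9 mg/kg and water from zero to about 5. The increase should therefore be the same in both, about 5 mg/kg, within replicate scatter.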